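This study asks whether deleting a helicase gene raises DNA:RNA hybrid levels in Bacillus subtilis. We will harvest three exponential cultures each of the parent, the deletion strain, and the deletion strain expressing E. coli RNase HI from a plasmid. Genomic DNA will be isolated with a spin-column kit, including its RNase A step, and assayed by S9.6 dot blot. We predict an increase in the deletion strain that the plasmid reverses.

RNase A is the only RNA removal step in this extraction, and it can leave double-stranded RNA behind. S9.6 binds that material well enough to give a strong spot. Because structured RNA can accumulate in R-loop-prone cells and decline with extra RNase HI, the predicted pattern would not by itself identify hybrids.

Each preparation will therefore supply two 300 ng aliquots in RNase III buffer. Both will receive 2 units of RNase III, and one will also receive RNase H. After three hours at 37°C, they will be phenol/chloroform extracted and ethanol precipitated, and half of each will be spotted on one membrane.

The primary outcome is each culture's RNase III intensity minus its own double-digest intensity. The parent will not serve as a common background, since contamination may vary with genotype. Double digests that are not nearly blank will be repeated with more enzyme.

Evidence from E. coli does not establish how large this interference is in Bacillus, so an additional mock digest will gauge it. Rescue will count as support only if it appears in the primary outcome.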